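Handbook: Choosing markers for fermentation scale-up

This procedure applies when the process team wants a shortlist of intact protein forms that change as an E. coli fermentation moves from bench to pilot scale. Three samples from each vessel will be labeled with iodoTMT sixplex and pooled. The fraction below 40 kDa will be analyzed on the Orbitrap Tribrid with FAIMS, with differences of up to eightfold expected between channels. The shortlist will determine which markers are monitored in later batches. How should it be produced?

1. Program two MS2 scans for each precursor, with CID at 25% normalized collision energy for sequence and HCD at 80% for reporters. This choice largely sets how many candidates you can assess. A lone stepped HCD scan at 30/40/50% quantifies only about a quarter of cysteine-containing identifications, probably because energies that sequence an intact protein well dislodge few reporters. The pair yields about twice as many quantified proteoforms, although identifications drop by around 30%.

2. Admit a candidate only if it contains cysteine and shows all six reporters. The tag attaches to cysteine, and the comparison needs every sample from both vessels.

3. Tell the process team what coverage to expect. Budget for about 60% of cysteine-containing identifications, or a quarter to a third of all identifications, though you may do better. A proteoform that goes unquantified must not be reported as unchanged.

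4. Run one pool at realistic channel ratios with both the paired and the stepped method. Compare the number admitted under step 2 and their share of cysteine-containing identifications. Ratio accuracy cannot settle the choice, because the ratios that survive in a single-lysate mixture look right even when most are missing.

5. Act on that comparison. If both methods perform poorly, examine weak channels, loading and labeling before using more sample. If the stepped scan quantifies as many proteoforms, keep it for its extra identifications. If the pair quantifies more, accept the shorter identification list, since a name without ratios cannot reveal a response to scale.

6. Acquire the fermentation pool with the paired scans unless step 5 directs otherwise, and shortlist the fully quantified proteoforms that differ consistently between vessels.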